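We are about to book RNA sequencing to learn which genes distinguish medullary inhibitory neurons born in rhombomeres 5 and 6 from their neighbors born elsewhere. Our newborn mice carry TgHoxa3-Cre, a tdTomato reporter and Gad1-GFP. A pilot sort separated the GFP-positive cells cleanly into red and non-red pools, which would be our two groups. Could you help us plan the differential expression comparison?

Change the driver before you sequence. TgHoxa3-Cre leaves caudal r6 unrecombined, so inhibitory neurons born there will enter your "born elsewhere" pool. That can dilute real differences or assign r6 genes to the wrong group, however clean the sort is.

1. Breed MafB-Cre, which includes all of r6, to your reporter. Set up Egr2-Cre and your present line in parallel.

2. At around E11.5, locate the r5/r6 boundary with Egr2-Cre and confirm how far back the other domains run. These limits rest on little evidence and may differ in your colony.

3. Calculate the red fraction of GFP-positive neurons for each population, mouse and line. Populations marked by every line indicate r5, those missed only by Egr2-Cre indicate rostral r6, and those marked only by MafB-Cre suggest caudal r6.

4. Test for late Cre expression, since MafB in differentiated neurons could turn unrelated cells red. Keep the GFP gate to exclude microglia.

5. Once those checks pass, sort both pools from MafB-Cre pups and compare expression with samples paired by animal.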